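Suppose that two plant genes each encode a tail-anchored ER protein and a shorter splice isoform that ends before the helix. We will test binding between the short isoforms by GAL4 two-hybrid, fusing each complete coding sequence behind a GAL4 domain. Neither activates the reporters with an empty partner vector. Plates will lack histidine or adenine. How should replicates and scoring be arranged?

Self-activation is the usual concern, but the empty-vector behaviour disposes of it. More interesting is that these constructs look like fragments of larger proteins. Taking a protein out of its normal assembly can remove contacts that binding needs, much as the scaffold gephyrin holds its partner collybistin as large oligomers but not as purified trimers in plain buffer. With tail-anchored proteins, deleting the anchor can abolish a two-hybrid signal, possibly by removing a binding surface or misplacing the partners, and no amount of replication would recover it.

That loss requires the natural protein to have an anchor. These isoforms have none, and each is cloned whole.

Use the constructs as planned. Take three independent transformants for each bait–prey orientation, spot matched dilutions on both selective media and on plates selecting only for the plasmids, and score them on the same day beside the empty-vector controls.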